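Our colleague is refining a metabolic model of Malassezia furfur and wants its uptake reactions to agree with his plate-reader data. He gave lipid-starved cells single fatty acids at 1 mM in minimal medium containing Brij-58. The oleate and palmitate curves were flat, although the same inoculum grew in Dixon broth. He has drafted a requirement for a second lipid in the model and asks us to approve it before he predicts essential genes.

That revision would build a false nutritional requirement into the gene predictions. Starved M. furfur does not grow on either acid in Brij-58, despite that carrier's success with Saccharomyces synthase mutants. Even weak growth in Brij may just reflect leftover lipid.

He should repeat the curves with each acid at 1 mM in 1% Tergitol NP-40, alongside Tergitol alone, subtracting matching cell-free blanks. Either acid should support efficient growth, and the detergent alone should support none. Only the repeated curves should constrain the model.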